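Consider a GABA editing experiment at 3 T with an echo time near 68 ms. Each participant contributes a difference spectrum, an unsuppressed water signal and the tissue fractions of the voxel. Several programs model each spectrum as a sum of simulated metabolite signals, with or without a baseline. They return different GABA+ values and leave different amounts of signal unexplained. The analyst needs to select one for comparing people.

Write the local signal as S = G + M + X + noise. Here G is GABA, M is a similarly sized macromolecule contribution at 3.0 ppm, and X is an unwanted feature at 3.2 ppm.

Fitting divides this into a GABA component C, baseline B and residual R. Neglecting noise, the error in GABA+ is therefore

C − (G + M) = X − B − R.

With no baseline, driving R to zero forces X into the estimate. Correct recovery would leave X in the residual, so residual size cannot rank accuracy.

Instead, overlay the mean data and fitted terms for each vendor. Distrust C extending across 3.2 ppm, or B climbing beneath 3.0 ppm and removing wanted signal. Preferably, model M as a 3.0 ppm Gaussian (two protons, 14 Hz full width at half maximum) over a stiff baseline, sum it with GABA, and recheck widths.

Finally, G increases with grey matter fraction, and unrelated variation dilutes that relationship. Compare Spearman correlations by bootstrapping participants, using water-scaled values without tissue correction or bivariate outliers. A clearly weaker correlation counts against a model, although only indirectly.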